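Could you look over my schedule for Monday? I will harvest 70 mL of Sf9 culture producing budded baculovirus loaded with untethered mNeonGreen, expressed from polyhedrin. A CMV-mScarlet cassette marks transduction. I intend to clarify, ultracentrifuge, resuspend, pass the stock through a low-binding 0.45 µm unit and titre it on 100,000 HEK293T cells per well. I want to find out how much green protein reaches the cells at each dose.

Move the filtration ahead of the ultracentrifuge. In your present order, you risk a stock with a respectable titre that delivers very little mNeonGreen. Filtering a concentrate seems to let soluble cargo escape, and you cannot count on a low-binding membrane to stop it.

1. Clear the harvest for 10 minutes at 4,000 × g, then filter it through 0.45 µm PVDF while it is still dilute.
2. Spin two 35 mL portions in sterile tubes for 90 minutes at 80,000 × g.
3. Ease each pellet into 1 mL of ice-cold sterile PBS, pH 7.4. Aliquot aseptically with no further filtration, refrigerate and use within two weeks.
4. Set up a contamination culture, and replace the batch if it is positive.
5. Spin a dilution series onto the cells for 30 minutes at 600 × g. Read green at six hours and red in parallel wells at 24 hours.

Your transducing units per mL equal 10,000 divided by the millilitres that turn 10% of cells red. Plot cellular green signal against units per cell to answer your question.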